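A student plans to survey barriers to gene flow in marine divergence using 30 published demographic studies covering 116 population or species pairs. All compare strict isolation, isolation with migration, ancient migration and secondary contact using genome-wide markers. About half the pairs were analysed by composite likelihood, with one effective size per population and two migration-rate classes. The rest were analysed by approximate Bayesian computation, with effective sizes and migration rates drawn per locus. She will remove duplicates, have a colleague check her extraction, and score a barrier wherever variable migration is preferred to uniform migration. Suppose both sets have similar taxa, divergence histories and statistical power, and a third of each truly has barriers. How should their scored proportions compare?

The composite-likelihood studies give every locus in a population the same effective size, and real genomes do not behave that way. Background selection and selective sweeps reduce effective size in gene-rich regions with little recombination. Those regions lose diversity and become more differentiated between populations, even when migrants' alleles cross as freely there as anywhere else. A barrier to gene flow also produces a subset of unusually differentiated loci.

Could this resemblance change her scores? It would be harmless if linked selection were negligible, or if both sets of models handled it alike. Neither is a safe assumption here. Linked selection is widespread, and only the approximate Bayesian models can absorb it as variation in effective size. The composite-likelihood models have just one way to accommodate the extra variation among loci, which is to assign some to a low-migration class. With genome-wide data, even a modest improvement in fit can make that model win, and she will record the win as a barrier.

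The composite-likelihood set should therefore show the higher proportion, probably above the true third, while the Bayesian set should lie nearer a third, provided power is good. The size of the gap cannot be predicted from the design. As a rough illustration, if all real barriers were detected and a quarter of the barrier-free pairs were misread, the scored proportion would rise from a third to a half. Removing duplicates and checking the extraction will not help, because the error is already in the published model choices.

She should record whether each study allowed effective size to vary among loci, report the two sets separately, and base her main estimate on those that did. Barriers from the other set should remain provisional until those data are refitted with variable effective size, both with and without variable migration.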